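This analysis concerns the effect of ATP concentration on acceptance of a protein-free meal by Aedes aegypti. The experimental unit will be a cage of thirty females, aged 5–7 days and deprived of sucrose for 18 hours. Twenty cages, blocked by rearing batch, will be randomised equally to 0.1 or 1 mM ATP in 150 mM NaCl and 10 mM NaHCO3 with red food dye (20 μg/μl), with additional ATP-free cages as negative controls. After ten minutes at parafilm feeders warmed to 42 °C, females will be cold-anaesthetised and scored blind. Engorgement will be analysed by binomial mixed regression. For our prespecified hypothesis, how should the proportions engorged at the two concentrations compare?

Your score responds to a swollen, red abdomen, so I would first ask whether anything besides ATP could produce or prevent one. The dye might alter palatability, since 20 μg/μl is 2% by weight. That would be roughly 40 mM for a pure red dye, although food colouring is often mostly carrier. It is identical in every arm, so to erase the comparison it would have to trigger near-maximal feeding itself or deter almost everyone. Neither is likely, because engorgement through a warm membrane depends strongly on detecting adenine nucleotides against a salt and bicarbonate background. Your ATP-free cages, given the same dye, will reveal any stimulation, and good feeding at 1 mM will exclude serious deterrence.

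Hungry females might also sip enough to turn pink without accepting the meal. However, a full meal is a few microlitres and visibly distends the abdomen, so scoring distension as well as colour separates the two easily. If ATP did nothing, all three arms would show probing and occasional traces of dye, with similarly little engorgement.

The size of the difference depends more on saturation. Half-maximal responses to ATP lie very roughly between ten and a couple of hundred micromolar, depending on strain, buffer and feeder. Thus 0.1 mM should already stimulate feeding, while 1 mM should be near the plateau. In a very responsive colony the gap could be small.

I would keep the directional hypothesis that a greater proportion will engorge at 1 mM than at 0.1 mM, giving an odds ratio above one. Expect most females to engorge at 1 mM, a smaller but substantial share at 0.1 mM, and few without ATP. The proportions should differ by far less than tenfold, and the dye is unlikely to change their order.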